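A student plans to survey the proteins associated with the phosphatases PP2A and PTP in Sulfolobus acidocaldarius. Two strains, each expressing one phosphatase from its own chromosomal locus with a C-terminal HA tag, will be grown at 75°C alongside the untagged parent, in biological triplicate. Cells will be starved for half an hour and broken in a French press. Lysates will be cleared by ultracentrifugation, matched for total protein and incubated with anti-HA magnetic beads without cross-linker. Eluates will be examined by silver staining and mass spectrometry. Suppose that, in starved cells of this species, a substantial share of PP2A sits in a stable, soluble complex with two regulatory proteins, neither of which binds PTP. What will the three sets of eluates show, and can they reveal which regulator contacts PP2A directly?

Anti-HA beads capture the tagged protein along with whatever stays attached through lysis and washing. Without cross-linker, stable complexes survive, while fleeting contacts, including most with substrates, are lost. Ultracentrifugation removes membranes and debris, but a small soluble complex should remain in the supernatant after a normal clearing spin.

Could tagging itself spoil this? It would have to block the regulators' binding surface or greatly reduce the amount of one component. HA is only nine residues long, and each phosphatase is expressed from its own locus, so roughly normal abundance and assembly are reasonable expectations. A modest change in catalytic activity or in a neighbouring gene's expression would not remove a stable complex holding a substantial share of PP2A.

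**The PP2A-HA eluates should therefore contain PP2A and both regulators**, strongly enriched in all three replicates. Silver staining should show the bait and probably two additional bands, depending on their sizes and staining, and mass spectrometry will identify them. The PTP-HA eluates should contain PTP and any partners of its own, with the two regulators absent or at background levels. The untagged parent will give only proteins that stick to the beads or antibody, which will also appear in the other two sets.

**These eluates cannot reveal which regulator contacts PP2A directly.** The complex is recovered as a unit, so the same three proteins appear whether both regulators touch PP2A or one is held through the other. To distinguish these arrangements, test each purified regulator for binding to purified PP2A, or repeat the pull-down in strains lacking each regulator in turn.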